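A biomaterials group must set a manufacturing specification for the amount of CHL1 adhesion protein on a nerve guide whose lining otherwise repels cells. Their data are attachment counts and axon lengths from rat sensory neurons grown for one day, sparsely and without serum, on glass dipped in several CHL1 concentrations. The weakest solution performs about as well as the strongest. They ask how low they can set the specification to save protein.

The specification depends on what CHL1 supports unaided. Write the measured response as R = f(ρ, b), where ρ is ligand density and b is background adhesion, apparently supplied by proteins the cells release onto glass. If b alone brings R near its ceiling, changing ρ does little. The guide, however, will deliver f(ρ, 0), which subtraction cannot recover. The cheapest coating could therefore fail there. Evidence for such masking is uneven across laboratories, so test uncoated glass with these neurons.

The essential move is to bring b to zero. Graft polyethylene glycol silane between gold nanodots, and verify that ligand-free surfaces remain empty all day.

Next, fix ρ. Bind CHL1 ectodomain to the dots through nickel-loaded thiol-nitrilotriacetic acid and a membrane-proximal His tag. Each dot in a hexagonal lattice occupies (√3/2)d², so one protein per dot gives ρ = 1.155 × 10⁶/d² per µm², with d in nanometers.

Start near native density and widen the spacing until attachment fails, sampling closely there. Set the specification above the lowest density at which both attachment and axon length are acceptable, then confirm it on the actual lining.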